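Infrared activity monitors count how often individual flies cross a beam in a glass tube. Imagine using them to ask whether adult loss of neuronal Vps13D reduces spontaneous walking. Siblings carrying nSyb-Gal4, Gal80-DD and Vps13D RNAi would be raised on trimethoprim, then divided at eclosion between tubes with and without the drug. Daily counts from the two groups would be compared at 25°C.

A split-sibling design cannot reveal damage that both groups share. When these flies develop on trimethoprim at 25°C, the RNAi is already active in larvae, an effect known from defective motoneuron mitophagy and poor climbing at emergence. Changing the recording instrument does nothing to that history. Both sets of tubes would hold impaired animals with only about a week to live.

The essential step therefore comes before loading. Keep the cultures at 18°C on 1 mM trimethoprim until the adults emerge. Drug and cold together protect far better than either does separately.

Raise a control RNAi identically and give it both kinds of tube. Siblings that stay on the drug at 25°C should not be treated as free of knockdown. Compare the genotypes for day-1 climbing, and measure mitochondria in larval motoneurons, where mild enlargement persists despite normal adult performance at first.

Load the new adults, begin recording at 25°C, and list any differences that preceded induction as developmental. Take the subsequent fall in beam crossings, relative to the control RNAi, as the measure of adult decline.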